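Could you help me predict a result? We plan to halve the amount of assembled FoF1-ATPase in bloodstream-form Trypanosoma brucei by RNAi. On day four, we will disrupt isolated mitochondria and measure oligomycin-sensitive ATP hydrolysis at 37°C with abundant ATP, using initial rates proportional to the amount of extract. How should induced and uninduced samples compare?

A partial loss tested under generous conditions does make me pause, because a response already at its limit can conceal a large decline. Cold detergent extraction does this by leaving weakly and strongly raft-associated proteins equally insoluble. Living trypanosomes likewise grow and stay polarized on a fraction of their ATPase, so viability screens use carboxyatractyloside to restrict its ATP supply.

But the signal must have a plateau for that to happen, and yours scales with the amount of extract. Abundant ATP simply lets each enzyme molecule contribute fully. Half as many working complexes should therefore give about half the rate.

Go ahead as planned. Use equal mitochondrial protein, subtract the rate remaining with oligomycin, and compare induced with uninduced samples across independent preparations.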